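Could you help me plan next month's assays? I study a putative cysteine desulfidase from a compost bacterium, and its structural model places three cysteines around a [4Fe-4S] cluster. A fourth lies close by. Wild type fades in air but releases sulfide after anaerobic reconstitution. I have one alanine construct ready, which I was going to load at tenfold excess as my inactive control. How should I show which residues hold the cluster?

Start at equal loading, because that control may be quite active. After reconstitution, a variant lacking one ligand can have almost normal absorbance and some two-thirds of normal activity. The precedent is slim, so run a pilot and raise loading only if the signal is weak.

First, complete the three singles, three doubles and triple. The triple is your best candidate for a cluster-free control.

Next, purify them with matched air exposure and take spectra before adding any iron. Express each A410/A280 as a fraction of the wild-type ratio. This is your clearest view of a weakened site.

Then reconstitute identically, desalt, and rescan at matched concentrations, using the triple to gauge nonspecific absorbance. Titrate enzyme and time, and replicate enough to resolve a 30% decrease. Look for losses that deepen with each substitution.

Finally, replace the fourth cysteine alone and with its neighboring candidate. A sharp additional loss would suggest that it acts as a substitute. Check folding, and verify cluster type by EPR and iron and sulfide analysis.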